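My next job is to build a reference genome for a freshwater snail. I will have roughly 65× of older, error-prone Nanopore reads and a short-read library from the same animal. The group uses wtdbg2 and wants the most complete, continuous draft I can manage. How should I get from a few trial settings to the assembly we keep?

A wtdbg2 draft grows from read overlaps found with short seeds, either ordinary k-mers or ones with homopolymers collapsed. In one aphid with noisy reads, the two types can yield different BUSCO genes and different breaks. For my snail that is only a risk, but a second assembly lets me check.

I'll run `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`, both with `-L 15000` unless dropping reads under 15 kb costs too much depth. I'll try Flye too, since it could win outright.

Ranking by totals would hide whatever the runner-up alone contains. I need the gene identifiers, and an alignment showing whether it really supplies missing sequence or bridges breaks.

If it does, I'll use quickmerge, making the more complete draft the query and first setting `-l` near the other's N50. Then I'll polish the merge and the best single draft alike, check duplication with BUSCO and short-read k-mers, and look for long reads across each new join.

I'll keep the merge only if its lead persists, duplication is low and the joins hold.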